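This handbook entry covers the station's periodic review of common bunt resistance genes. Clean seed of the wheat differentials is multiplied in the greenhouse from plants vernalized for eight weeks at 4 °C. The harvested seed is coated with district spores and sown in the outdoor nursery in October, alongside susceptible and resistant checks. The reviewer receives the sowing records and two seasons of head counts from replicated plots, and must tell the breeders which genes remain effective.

Apply the standard 10% cutoff directly to the nursery counts. The cutoff can wrongly condemn genes when the inoculated plants themselves undergo long, constant chilling and then grow indoors. Here the cold room and greenhouse serve only the uninoculated parent generation. The tested plants meet the fungus and spend their whole lives outside, so the ordinary reading is sound.

1. Verify that seed received about 0.75 g of spores per 100 g and went into soil at 5–10 °C. An adequate dose and cool soil give the fungus a fair chance to infect.
2. Verify that each season had at least two randomized blocks of roughly 140 plants per plot. Replication guards against patchy ground, and large plots keep a few plants from deciding the outcome.
3. Express each line's result for each season as 100 × bunted heads / total heads. A single bunted spikelet qualifies a head, because it shows that infection succeeded.
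4. Inspect the checks before classifying anything. If the susceptible check is under about 50%, withhold passes for that season, since clean plants may have escaped disease. If the resistant check is diseased, confirm its seed identity and consider virulence against it.
5. Enter a gene as overcome when its line is above 10% in both seasons, and as effective when it is at or below 10% in both. Requiring agreement prevents one unusual year from settling the matter.
6. Return near-threshold lines and those with split results to the next autumn's nursery. Keeping the setting the same makes the new counts comparable with the old.
7. Send the classifications to the breeders with the spore source stated. They hold for that inoculum alone, and a pooled collection can mask rare virulent races. Other districts and dwarf bunt are assessed separately.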